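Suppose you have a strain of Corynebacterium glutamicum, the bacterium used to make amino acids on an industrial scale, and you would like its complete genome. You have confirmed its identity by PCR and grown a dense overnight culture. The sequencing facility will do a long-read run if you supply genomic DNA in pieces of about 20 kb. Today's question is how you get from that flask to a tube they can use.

Everything turns on how you open the cells. This organism has a very tough envelope. Break it by force and you can expect DNA of only 2–8 kb. Rely on detergent alone and you may get nothing, however long you wait.

What you should add to the detergents is Zymolyase. Yes, that is the yeast reagent, and its main target, β-1,3-glucan, is missing from this bacterium. But the bottle holds a mixture, with protease alongside the glucanase, and the protease may help the detergents through the envelope. So do not assume a purified glucanase will do.

Spin down 25 ml of saturated overnight LB culture for 5 minutes at 4,000 × g. Take the pellet up in 2 ml of 250 mM NaCl, 2 mM EDTA, 5 mM DTT, 2% (w/v) SDS, 2% (v/v) Triton X-100, 2% (v/v) Tween-80 and 1 mg/ml RNase A, with 30 units of Zymolyase 100T. That is 0.3 mg. You need no lysozyme or proteinase K.

Give it 30 minutes at 50°C. Yeast workers will find that warm, but it is meant to favor the protease, so keep it. Follow with 3 hours at 37°C, mixing gently from time to time, and watch for the thickening that signals long DNA. Then extract with phenol:chloroform:isoamyl alcohol and precipitate with isopropanol, always inverting to mix and using wide-bore tips.

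Finally, measure yield by fluorometry and look for roughly 20 kb on a low-percentage or pulsed-field gel. A smear under 10 kb points to shearing or degradation, while a thin lysate with little DNA points to unopened cells.

I should tell you that the evidence is narrow and the protease explanation is unproven. Begin with the whole recipe, and run a second tube without the enzyme to learn whether it helps your strain.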